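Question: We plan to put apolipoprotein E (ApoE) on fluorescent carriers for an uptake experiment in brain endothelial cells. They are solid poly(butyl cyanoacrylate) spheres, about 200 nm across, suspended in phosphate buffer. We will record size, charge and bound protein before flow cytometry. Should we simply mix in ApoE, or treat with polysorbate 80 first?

Best answer: Whenever a coating is chosen for how well it binds, ask whether it could spoil a later step. A carrier can pass every bench test and still fail at its job.

That happens with siRNA polyplexes, which are held together by attraction between oppositely charged chains. Polysorbate can increase their ApoE binding and leave size and charge looking fine, yet wipe out uptake, possibly because they come apart in medium. Those should receive ApoE directly.

For binding to mislead you in that way, the treatment has to disable the carrier. Your spheres are solid polymer, the very class for which polysorbate precoating is well established.

Use your second option. Incubate the spheres with polysorbate 80 according to the standard protocol, add ApoE, and run the characterization and flow cytometry as planned.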